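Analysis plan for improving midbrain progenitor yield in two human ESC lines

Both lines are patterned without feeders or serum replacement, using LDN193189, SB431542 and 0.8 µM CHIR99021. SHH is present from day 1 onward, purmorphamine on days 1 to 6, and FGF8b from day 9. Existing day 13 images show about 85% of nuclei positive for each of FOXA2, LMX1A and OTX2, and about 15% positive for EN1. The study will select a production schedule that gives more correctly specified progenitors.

Most people would begin by adjusting FGF8b or CHIR, treating abundant FOXA2 as proof that Hedgehog treatment was sufficient. However, FOXA2, LMX1A and OTX2 plateau before midbrain specification finishes. Removing purmorphamine at that stage can leave EN1 low, and FGF8b adjustment alone may not recover it. We will therefore examine purmorphamine duration first.

1. Each differentiation will be divided between 2 µM purmorphamine on days 1 to 6 and the same dose from day 1 to harvest. SHH and FGF8b will be held at 100 ng/mL on their current schedules. CHIR, density, solvent and the day 13 harvest will be identical.
2. Each line will undergo at least three independent differentiations. The differentiation will be the unit of analysis, with imaging fields pooled within each arm.
3. The primary outcome will be 100 × EN1/LMX1A double-positive nuclei ÷ all nuclei, scored blind with common thresholds. EN1 transcript abundance will be secondary, since it can grow without any increase in positive cells.
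4. We will report the continuous-minus-withdrawn difference for every pair. Continuous treatment will be adopted for a line if that difference is consistently positive and FOXA2 and OTX2 are preserved. Flat FOXA2, LMX1A and OTX2 percentages are expected and will not be read as a lack of effect.
5. An acceptable condition must show OTX2 in its EN1-positive cells and low GBX2 and KROX20, to exclude an anterior hindbrain shift.
6. Once duration is fixed, we will test a day 16 harvest, because EN1 tends to keep accumulating after day 13. We will separately test 7 µM CHIR from day 11. If extension brings no gain, we will revisit the initial CHIR dose and FGF8b.
7. Cells from the selected schedule will be matured and scored for EN1 and FOXA2 within TH-positive neurons.

The duration effect has had little replication and its mechanism is untested, so each line will be judged on its own results. We will draw no conclusions about graft performance.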